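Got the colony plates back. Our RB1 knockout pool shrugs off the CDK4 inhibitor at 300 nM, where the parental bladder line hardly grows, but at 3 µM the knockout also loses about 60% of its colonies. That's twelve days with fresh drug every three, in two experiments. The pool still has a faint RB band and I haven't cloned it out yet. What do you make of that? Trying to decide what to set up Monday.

My best bet is that you have RB-dependent arrest at 300 nM and off-target activity at 3 µM. Several CDK4/6 inhibitors hit other kinases or accumulate in lysosomes at micromolar levels, and twelve days magnifies a modest growth penalty. Check your compound's Ki values across the CDK family, since even several-hundred-fold selectivity over CDK2 and CDK1 may run out at 3 µM. The faint band is unlikely to explain it, because cells with working RB should already have dropped out at 300 nM.

The other possibilities are that fuller CDK4/6 inhibition slows growth through p107 and p130, or that the top dose carries too much DMSO. Keep that matched at 0.1% or less.

On Monday, I'd set up the following in both parental and knockout cells:

- Repeat the colony assay in triplicate with vehicle, 0.1, 0.3, 1, 2 and 3 µM. Score colony area as well as number, since slow colonies can fall below your counting cutoff.
- Run a second inhibitor alongside, ideally ribociclib for its selectivity, or palbociclib if you already use ribociclib. If the knockout tolerates several times the dose that arrests the parental line, off-target activity is likely. If both drugs suppress it at comparable multiples, suspect p107 and p130.
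- Measure EdU, DNA content and viability at 24 and 72 hours with vehicle, 300 nM and 3 µM, including floaters. Clean G1 arrest suggests residual CDK4/6 dependence or CDK2 inhibition, whereas death or G2/M accumulation favours off-target effects. Look for vacuoles too, a sign of lysosomal accumulation.
- Collect lysates at 24 hours for total RB, phospho-RB, cyclin A and cyclin B1. Cells held in G2/M are rich in cyclin B1, so that band may be stronger at 3 µM than at 300 nM even with growth blocked. With a matching rise in 4N cells, that would suggest another target, though not which one. If you can, also blot knockout cells grown for a week at 300 nM, where the faint band should fade if it comes from cells that retain functional RB.

Start cloning from the untreated pool so you don't select for other resistance mechanisms, but don't wait for the clones. If the results stay ambiguous, knock down CDK4 and CDK6 together in the knockout. Normal growth despite good knockdown would argue strongly for another target. Meanwhile, use 300 nM for your RB-dependence experiments.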